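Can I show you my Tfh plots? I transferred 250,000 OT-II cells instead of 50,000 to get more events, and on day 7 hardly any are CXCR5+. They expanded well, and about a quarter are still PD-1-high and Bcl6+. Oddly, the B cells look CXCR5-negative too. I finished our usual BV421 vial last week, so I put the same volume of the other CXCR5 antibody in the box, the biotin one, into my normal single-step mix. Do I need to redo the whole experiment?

Probably not. The biotin antibody has no fluorophore, so without a fluorescent streptavidin step, CXCR5 is invisible. That explains the negative B cells, and your PD-1-high, Bcl6+ population suggests that Tfh cells formed.

If you have stained cells left, wash them, add streptavidin-BV421 at around 1:200 to 1:400 for 20 minutes on ice, wash twice and rerun. This is worth trying even after fixation, though permeabilization exposes endogenous biotin, so include a streptavidin-only control if you can. B cells turning positive above that background confirms the diagnosis. If they stay negative, titrate the antibody on fresh spleen, since the old volume may not suit it.

If nothing is left, gate PD-1-high Bcl6+ donors against naive host CD4 cells and report them as Tfh by those markers, noting that CXCR5 was not measured. Repeat only if CXCR5 itself is essential or you need a direct comparison with your 50,000-cell runs. An increase of about this size should have little effect on CXCR5+ frequency through day 5, at least with i.p. OVA plus poly(I:C). Day 7 is less certain, so I would avoid pooling the two doses and return to 50,000, which may give nearly as many events.

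For the next run, reorder your usual conjugate, or stain with the biotin antibody for 30 to 60 minutes at room temperature, wash, and add streptavidin with the remaining surface antibodies. Check the B cells in one sample before fixing the rest.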